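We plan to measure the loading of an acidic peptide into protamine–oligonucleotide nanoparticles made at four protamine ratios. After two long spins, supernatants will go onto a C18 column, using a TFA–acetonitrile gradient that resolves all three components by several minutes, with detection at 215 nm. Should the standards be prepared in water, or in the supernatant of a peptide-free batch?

The familiar worry is that protamine also absorbs at 215 nm, but peaks several minutes apart will not be confused. More important is that standards and unknowns of different composition must cross the same large solid surface. Such surfaces can collect solutes through numerous weak attractions, to a degree that depends on what else is dissolved. RNA biologists meet a similar pattern, of unknown mechanism, when membranes meant to catch only protein-linked RNA keep some free RNA too.

Here the solid is the chromatograph's interior. If water standards leave more peptide there than supernatants do, free peptide is overestimated. For illustration, a 10% loss from standards alone makes a true loading of 40% read as about 33%.

An acidic peptide can indeed stay in the system and appear one injection later, particularly with little protamine present, and even 98% acetonitrile may not dislodge it. The second option is therefore closer, but one batch's supernatant cannot represent four ratios and may contain too little protamine.

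Supply enough to every vial instead. Once the particles are removed, add 10 µL of 1.5 mg/mL protamine to 190 µL of each supernatant and each standard, which can then be made in water. Calibrate with the concentrations before addition. The resulting 75 µg/mL rests on limited evidence, so check that the mixtures stay clear and inject a protamine-only blank after the highest standard. If peptide still appears there, try a larger addition.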